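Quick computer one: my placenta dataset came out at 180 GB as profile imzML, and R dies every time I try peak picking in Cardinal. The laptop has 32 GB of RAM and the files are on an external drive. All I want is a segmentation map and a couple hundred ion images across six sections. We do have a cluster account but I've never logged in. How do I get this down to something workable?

Reduce each section to a peak list first, then combine them. That should fit on your laptop: 300,000 pixels by 1,000 peaks is only about 2.4 GB. R is probably dying because profile data are being pulled into memory, or several parallel workers are each holding a large chunk.

The easiest route is to re-export centroided imzML from the vendor software, one file per section with off-tissue pixels excluded. That often shrinks the data tenfold or more. Keep the originals, and work from an internal or external SSD if you can.

If you can't re-export, update Cardinal and open the data with readMSIData, which leaves the spectra on disk. Use setCardinalBPPARAM(BiocParallel::SerialParam()) to run a single worker, and raise the chunk count with setCardinalNChunks, to perhaps 500, so each chunk is small. Avoid calling as.matrix on the profile data.

Then pick peaks on about 1,000 random tissue pixels from each section, starting at a signal-to-noise ratio of 5. Align them into one shared list and keep peaks found in at least 1% of those pixels, adding any targets by hand so rare, localized ions survive. Pass that list as the reference to peakPick for each full section, with a tolerance around 5 ppm for Orbitrap data or 20 ppm for a Q-TOF. Write each result to disk before starting the next. Try the whole script on a few hundred pixels before leaving it overnight.

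Combine the reduced sections, normalize, and run spatialShrunkenCentroids, starting with r = 1, k = 8 and a few s values such as 3, 6 and 12. Segmenting all six together makes the labels comparable, and your ion images can come from the same object.

I'd only turn to the cluster if a single section still fails or you expect to reprocess often. Ask its support team for help running one R job per section with 64 GB each, then bring the reduced files back to the laptop.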